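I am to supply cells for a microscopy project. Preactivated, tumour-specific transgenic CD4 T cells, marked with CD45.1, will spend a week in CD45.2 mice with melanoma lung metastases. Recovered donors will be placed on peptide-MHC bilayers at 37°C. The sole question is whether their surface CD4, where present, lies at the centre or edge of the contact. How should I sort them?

My habit would be to require CD4 along with the donor marker. That makes a standard trait compulsory, which loses any nonstandard members and leaves a biased sample. In these lungs the loss could be large, since many donors lack CD4 by a week, and they are the more cytotoxic ones.

But the bias matters only if the excluded cells belong in the answer. They would for donor numbers or overall function. Here the measurement is the position of surface CD4, and a cell without any has no position to contribute. Collecting it could not move the result towards centre or edge.

So I will sort as usual: live singlets, CD45.1-positive and CD4-positive, with a non-blocking antibody as for any contact assay. They go to the microscope labelled as CD4-positive donors.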